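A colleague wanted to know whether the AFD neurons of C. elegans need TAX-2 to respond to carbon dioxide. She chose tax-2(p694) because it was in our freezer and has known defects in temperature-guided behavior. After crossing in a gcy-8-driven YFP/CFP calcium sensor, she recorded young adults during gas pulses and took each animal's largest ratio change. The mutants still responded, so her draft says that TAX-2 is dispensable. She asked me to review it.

The draft's conclusion does not follow, because p694 is a promoter deletion, and a behavioral defect does not make it a null in AFD. Normally, AFD shows a dip, a late rise, and a spike on CO2 removal. The late rise is enhanced in p694 but absent in the null tax-2(ot25). Both appear to lose the dip, and neither loses the whole response. Her peak measurement also hides these differences, since the spike is normally three to four times the rise.

I recommended the following steps.

1. Cross the same sensor into ot25, keep p694 for comparison, and confirm both alleles by sequencing.
2. Keep and genotype dim progeny. The gcy-8 promoter depends on tax-2, so choosing bright worms may discard the null homozygotes. Brightness stays normal in p694.
3. Measure resting brightness, lengthen exposures for the null, and give each mutant wild-type controls at matching settings.
4. Record roughly 10–20 animals per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2 and mock switches.
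5. Calculate (Rf − R0)/R0 from the YFP/CFP ratio for each phase, adjusting these windows to the wild-type traces.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Late rise | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Before reporting a missing phase, she should confirm that a change of wild-type size would stand above the noise in the dim animals. Defects common to both alleles will be her firmest findings, and activity surviving in the null will suggest another pathway.

Why the alleles disagree is unresolved. Leftover expression, other affected neurons, genetic background, and sensor level are all candidates. AFD-specific rescue would help test them, provided she checks whether the rescue promoter itself depends on tax-2.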